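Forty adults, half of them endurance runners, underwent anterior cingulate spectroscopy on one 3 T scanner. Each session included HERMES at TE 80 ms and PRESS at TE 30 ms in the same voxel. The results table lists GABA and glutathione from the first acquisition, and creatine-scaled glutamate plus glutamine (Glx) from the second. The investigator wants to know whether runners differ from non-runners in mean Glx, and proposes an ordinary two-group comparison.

The right analysis follows from how each number is produced.

1. Write a person's estimate as y = a + bG + e, where G is true Glx/creatine, a and b describe the measurement's bias, and e is independent error.

2. The variance across people is then b²Var(G) + Var(e). At a given mean, larger errors raise the coefficient of variation, CV = SD/mean, and shuffle people's order. Multiplying y by a positive constant changes neither CV nor order.

3. Consider when e becomes large. By TE 80 ms, relaxation and coupling have weakened Glx. In adults, the HERMES sum spectrum usually gives a higher CV than the GABA difference spectrum and can depend on linewidth, despite keeping every transient without subtraction. Neither reliably reproduces the ranking from short-TE PRESS, and step 2 shows why rescaling cannot help. Laboratories report mixed results, so anyone using those estimates should check them against paired PRESS.

4. Identify the source of y here. Glx came from PRESS at TE 30 ms, while HERMES supplied only GABA and glutathione. The long-echo problem does not enter this outcome, and the proposed comparison can proceed.

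5. Apply routine quality control with group labels hidden, inspecting fits, artefacts and linewidths. Then confirm that spectral quality is similar between groups, since unequal quality can bias any spectroscopy comparison.

6. Calculate each group's mean m and standard deviation s from its n participants. The estimated difference is D = m₁ − m₂. Variances of independent means add, so SE = √(s₁²/n₁ + s₂²/n₂).

7. Test D/SE using Welch's t test, and report D ± t × SE, with t close to 2 for a 95% interval. If linewidth differs between groups, regress Glx on group and linewidth as usual.

The result can stand as the primary estimate of the group difference in Glx/creatine.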